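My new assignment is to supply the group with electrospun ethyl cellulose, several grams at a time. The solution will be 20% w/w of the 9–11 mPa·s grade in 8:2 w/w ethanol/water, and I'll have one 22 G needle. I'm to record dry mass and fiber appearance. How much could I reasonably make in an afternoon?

The usual 1 mL/h would give me under a gram. At 150 mL/h, this recipe steadily makes about 4 g in ten minutes, as porous, thicker, somewhat weaker fibers. I mustn't mistake an unsteady jet at 10–30 mL/h for the ceiling.

I'll point the needle down in the hood, using 15 kV over 20 cm at around 25 °C and 40% humidity, and try ten minutes each at 1, 30 and 150 mL/h. Whether it lasts for hours is unknown, so I'll go longer only after seeing a steady jet and separate, bead-free fibers at roughly 80% yield.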